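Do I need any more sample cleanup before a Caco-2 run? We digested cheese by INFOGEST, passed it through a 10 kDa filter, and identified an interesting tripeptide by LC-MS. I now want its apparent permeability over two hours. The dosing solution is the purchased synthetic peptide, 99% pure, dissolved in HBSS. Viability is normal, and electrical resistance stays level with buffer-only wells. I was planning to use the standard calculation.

Go ahead with the standard calculation. Extra cleanup matters when the digest itself goes onto the cells. A 10 kDa filtrate can lower barrier resistance at 1:10 despite normal MTT viability, and a 3 kDa filter generally prevents that. Laboratories report mixed results on this, so check resistance yourself if you ever apply the cheese digest.

Your cells receive a synthetic peptide in HBSS. The digest only told you which compound to buy, so none of its bile, enzymes, or other food components reaches the monolayer. Ultrafiltration would have nothing relevant to remove, and your resistance readings support an intact barrier.

Sample the basolateral side at several times, correct for the volume withdrawn, and fit the linear part of cumulative amount against time. Then calculate:

Papp = (dQ/dt) / (A × C0).

Here dQ/dt is that slope, A is the insert area, and C0 is the starting apical concentration. Keep the receiver concentration low relative to the donor, and measure total recovery, since brush-border peptidases may break down some of the peptide.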